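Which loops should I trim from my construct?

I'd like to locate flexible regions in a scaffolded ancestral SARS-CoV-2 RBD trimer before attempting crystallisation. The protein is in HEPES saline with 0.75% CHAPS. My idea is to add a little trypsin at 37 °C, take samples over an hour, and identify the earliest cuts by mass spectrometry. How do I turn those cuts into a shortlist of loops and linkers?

Sort out the temperature before you interpret any cuts. Early cleavage marks flexible loops only while the rest of the protein is folded. There is a scaffolded ancestral RBD trimer that melts at about 37 °C in 0.75% CHAPS, even though the figure in print is about 49 °C. Trypsin attacks unfolded molecules readily, so you could get reproducible cuts in the core and end up deleting something essential.

1. Put portions of one prep into your exact digestion buffer and a CHAPS-free version. Ramp them together from 20 to 95 °C, reading tryptophan fluorescence. Don't just drop the CHAPS and assume you're safe. Its role is conjecture, and labs have seen detergents stabilise as well as destabilise proteins.
2. Find where the transition begins in the buffer you will use. Leave room beneath it, because even a small unfolded population can supply many early fragments. If the CHAPS sample melts sooner, you can also try less detergent, solubility permitting.
3. Try 25 °C first if your curve allows it. The assembled nanoparticles keep well there, but free trimers still need testing.
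4. Hold a protease-free sample at that temperature for the full hour, then compare its ACE2 binding with an aliquot from −70 °C. Go colder if it has slipped.
5. Digest at trypsin-to-protein mass ratios of 1:1000 and 1:100. Sample at 0, 2, 5, 15, 30 and 60 minutes, quenching with acid. If cutting is too slow, use more enzyme.
6. Run a gel to find time points where most protein is still intact. Remove the CHAPS from those samples and map their cleavage sites.
7. Repeat with a protease of different specificity, since trypsin only reports on sites with lysine or arginine.

Shortlist the segments that both enzymes cut early at a temperature where your undigested control keeps its binding.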